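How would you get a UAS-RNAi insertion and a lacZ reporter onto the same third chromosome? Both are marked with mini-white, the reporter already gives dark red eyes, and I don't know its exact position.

Recombine them in a female and identify recombinants by PCR, so you need neither eye colour nor the reporter's position.

In a white mutant background, cross the stocks and collect virgin RNAi/lacZ daughters, since males don't recombine. Cross these to w; TM3/TM6B males, then mate 30 to 50 balanced sons individually to balancer virgins. Choose the darkest eyes, discarding white ones and any clearly matching the RNAi alone.

Once larvae appear, take each father for a single-fly DNA prep and run one PCR for lacZ and another for the RNAi vector, with both parental stocks as controls. Avoid primers in mini-white or other shared sequences. A male positive for both must carry them on his maternal third chromosome. Intercross his offspring carrying that chromosome over TM6B, and keep two or three independent lines. Allow six to eight weeks.

At 20 cM apart, about 10% of unselected sons will carry both, but at 2 cM only 1% will. If 100 males yield nothing, it's usually quicker to use an RNAi inserted elsewhere, ideally on the second chromosome.

Without PCR, screen each line by X-gal staining and by crossing to a driver that gives a known RNAi phenotype. Both checks are worth doing on the finished stock anyway.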